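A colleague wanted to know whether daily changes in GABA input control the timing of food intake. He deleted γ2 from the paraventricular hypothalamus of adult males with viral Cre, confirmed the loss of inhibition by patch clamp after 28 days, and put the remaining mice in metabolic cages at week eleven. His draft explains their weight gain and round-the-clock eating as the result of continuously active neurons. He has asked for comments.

The draft assumes those neurons still exist. This deletion can kill them by weeks eight to twelve despite convincing early recordings, and a lesion would give the same phenotype. He should examine cleaved caspase-3 and reporter-independent neuron counts at four weeks, eight weeks and the endpoint, against Cre-injected wild types. If cells are disappearing, his explanation is unsupported. To test timing, he should use adult Cre delivery to swap native γ2 for a constitutively expressed copy, then confirm that inhibition persists, no longer varies across the day, and comes with survival to the end.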